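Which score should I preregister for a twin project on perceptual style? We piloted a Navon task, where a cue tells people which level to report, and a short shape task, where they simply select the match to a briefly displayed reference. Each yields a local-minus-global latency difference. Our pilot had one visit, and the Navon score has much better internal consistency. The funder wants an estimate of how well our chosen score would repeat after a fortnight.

Most people would take the more consistent score and knock a little off for the passage of time. That assumes both tasks lose equally, and it can select the worse trait measure.

Forecast from the design instead. Tell the funder to expect roughly 0.3-0.4 for cued Navon bias, even with excellent consistency, because the underlying bias shifts between visits. For uncued matching, tentatively forecast 0.6-0.7. I would preregister matching. Using a latency difference does not itself make a score unstable, and a split-half from a handful of trials is too imprecise to cap your forecast, corrected or otherwise.

Support for matching latencies is limited and may not extend to your design, so invite your pilot group back. Turn each visit's split-half h into R = 2h/(1+h), then estimate stability as retest r/√(R₁ × R₂). Bootstrap people to see the uncertainty. Strong consistency with weak retest points to passing states, which extra trials will not remove. Weak consistency with equal or better retest suggests that you just need more trials.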